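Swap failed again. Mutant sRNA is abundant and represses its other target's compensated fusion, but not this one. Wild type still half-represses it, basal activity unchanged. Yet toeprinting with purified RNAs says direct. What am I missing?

My best bet is that the interaction is direct, but the same sRNA bases also pair at a second site. Your sRNA mutation would break both duplexes while the compensation repairs only one, leaving wild type a site to work through. A shifted register could look similar. The toeprint shows that the sRNA blocks ribosome binding without establishing where it pairs, and the other target shows that your mutant is functional.

Mask the top site and scan the leader and early coding region against the 10 to 15 sRNA nucleotides around your mutation, keeping weak matches and G-U wobbles.

Next, the register may be right but the swapped helix poor. Wild type could hang on through flanking pairs or wobbles, while the new pair is weaker or its site is trapped in a hairpin. Unchanged basal activity doesn't exclude local refolding. Rerun the predictions with both mutant sequences, including suboptimal duplexes. The fix here is a different swap of two G-C pairs.

Third, the remaining repression could be indirect, although that alone wouldn't explain the failed rescue.

The quickest bench test is to toeprint all four combinations across an sRNA titration. If wild type still blocks the mutated leader, residual pairing is real. If it doesn't, suspect an indirect contribution in cells. Rescue only in vitro points to weak binding or Hfq competition in vivo.

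Before cloning again, footprint both leaders with lead or T1. If either search finds a second site, compensate the two separately and together, testing each fusion with empty vector and both sRNAs. If only the double switches specificity to the mutant sRNA, both contribute. If swaps keep failing, a footprint plus loss of regulation on disrupting that site still makes a good case.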